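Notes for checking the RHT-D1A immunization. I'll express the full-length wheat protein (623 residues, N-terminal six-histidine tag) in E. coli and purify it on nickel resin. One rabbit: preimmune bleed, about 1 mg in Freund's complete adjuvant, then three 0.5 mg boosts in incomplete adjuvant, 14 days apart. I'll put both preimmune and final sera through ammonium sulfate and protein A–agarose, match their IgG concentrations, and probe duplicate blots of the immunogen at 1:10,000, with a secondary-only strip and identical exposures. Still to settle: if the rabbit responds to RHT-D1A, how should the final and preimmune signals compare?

Let's work out how much antibody reaches each blot. We give the rabbit 2.5 mg of a foreign protein of roughly 65 kDa over six weeks, which is ample for a mature IgG response if we bleed 10 to 14 days after the last boost. Serum holds roughly 10 mg/mL of IgG, and in a responder perhaps 1 to 10% is specific. If our purified stocks are 1 to 10 mg/mL, dilution gives 0.1 to 1 µg/mL total IgG and roughly 1 to 100 ng/mL specific antibody. That is enough to detect a typical load of purified protein. Protein A binds rabbit IgG well, and even an overloaded column would lose yield without much changing the specific fraction.

Could the preimmune IgG compete? Rabbits often carry antibodies to E. coli, and nickel eluates contain some bacterial proteins. To erase the contrast, though, those antibodies would have to rival a boosted response, at the same position on the blot. With a much lower titre and far less target, they should give faint bands at most. Immunization may strengthen contaminant bands or raise antibodies to the tag, but six histidines are a small target beside 623 foreign residues, so these are unlikely to account for the main band.

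Could detection saturate? A microgram of antigen is about 15 pmol, while 10 mL of diluted antibody supplies roughly 0.1 to 7 pmol of specific IgG. Antigen is plentiful, so signal should follow the specific antibody available. A very strong band could saturate the detector, which would understate the ratio without reversing it.

If the rabbit responds, we should see a strong band near 65 to 70 kDa with final IgG, little or nothing there with matched preimmune IgG, and a blank secondary-only strip. The plan is sound for checking the immunization.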